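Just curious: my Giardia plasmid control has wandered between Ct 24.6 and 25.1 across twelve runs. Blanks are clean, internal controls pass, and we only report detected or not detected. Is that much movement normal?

Yes, that's normal. Half a cycle across twelve runs is good reproducibility, amounting to about a 1.4-fold difference in apparent template between the extremes. Small differences in pipetting, reagent batches and threshold placement easily account for that. With clean blanks and passing internal controls, your detected or not detected calls stand, and there's nothing to fix or repeat.

If you don't already have an acceptance range, about one cycle either side of your mean (roughly 23.9 to 25.9) is a sensible working one. Use the same threshold setting each time so the values are comparable, and note when you change reagent lots.

I'd only look closer if the control left that range or crept later run after run. A steady creep usually means the dilute plasmid is degrading or sticking to the tube, so the first thing to try would be a fresh aliquot. Freezing single-use aliquots in low-bind tubes helps prevent it. Otherwise, carry on as you are.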